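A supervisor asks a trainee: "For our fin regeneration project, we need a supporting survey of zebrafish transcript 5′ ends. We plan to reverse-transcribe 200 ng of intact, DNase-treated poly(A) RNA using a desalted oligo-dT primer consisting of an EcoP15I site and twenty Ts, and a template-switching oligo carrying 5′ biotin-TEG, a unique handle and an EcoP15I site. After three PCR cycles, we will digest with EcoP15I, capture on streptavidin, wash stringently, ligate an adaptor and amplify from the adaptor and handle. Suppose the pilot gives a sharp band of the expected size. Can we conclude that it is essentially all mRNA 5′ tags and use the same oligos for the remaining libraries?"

I need to work out what else could give this band. EcoP15I cuts about 25 to 27 bases from its site, so the enzyme and adaptors set the product length. Any cleavable molecule carrying the handle will give much the same size, whatever its insert.

Genomic DNA and degraded RNA seem minor concerns with intact, DNase-treated material. The oligo-dT end also has an EcoP15I site, but its fragments lack both biotin and the handle, so washing and selective amplification should remove them. The bulky 5′ biotin should also discourage concatemers of the switching oligo.

What about a molecule joining the two oligos with no cDNA between them? I estimate that 200 ng of mRNA averaging 2 kb is about 0.3 pmol, so the primer will probably be in large excess. Reverse transcriptase can extend leftover primer by switching directly onto the other oligo. That product would carry biotin, the handle and two inward-facing EcoP15I sites, and I see no step that removes it before digestion. With a few Gs and twenty As between the sites, cleavage would fall around the far end of the A tract. Such closely spaced sites may cut less efficiently, but I cannot count on that. The resulting fragment would survive stringent washing, accept the adaptor and run with the real tags. Using only three initial cycles limits its amplification without preventing its formation.

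Even among RNA-derived tags, some will come from premature switching or strand invasion within transcripts, and these too will be the right length. I cannot estimate either fraction from a gel, although a supporting survey could tolerate a modest background.

So I would not conclude that the band is essentially all 5′ tags, as there is a real risk that much of it is oligo-derived. I would sequence the pilot shallowly, comparing A-rich or oligo sequence with tags mapping near annotated starts, and use the same oligos for the remaining libraries only if the useful fraction is adequate.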